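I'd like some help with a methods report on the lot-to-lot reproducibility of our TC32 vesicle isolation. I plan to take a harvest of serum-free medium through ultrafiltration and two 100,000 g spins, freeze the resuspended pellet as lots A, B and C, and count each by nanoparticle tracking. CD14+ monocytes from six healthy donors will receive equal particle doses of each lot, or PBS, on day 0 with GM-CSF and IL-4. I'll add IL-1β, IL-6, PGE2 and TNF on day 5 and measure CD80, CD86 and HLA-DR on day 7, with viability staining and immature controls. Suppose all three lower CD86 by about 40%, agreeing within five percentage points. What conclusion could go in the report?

Let's draw the workflow and mark where it branches. We have one harvest, one ultrafiltration, one sequence of spins and one pellet. Only at the freezer do A, B and C appear, so they are three aliquots of a single preparation.

What could make real lots differ? We would expect cell passage, density, death in serum-free medium, filter recovery and pellet contamination to contribute. All of those are shared here, so even a very erratic isolation could give agreement within five points. Our six donors test the responding cells, but we still have only one isolation.

We can therefore write: “Three aliquots of one TC32 vesicle preparation, dosed at equal particle numbers, each reduced CD86 by about 40% relative to PBS in monocyte-derived dendritic cells from six donors, agreeing within five percentage points.” Provided viability holds, that supports consistent aliquoting, counting and assay performance. Lot-to-lot reproducibility remains untested.

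To claim it, we need at least three separate cultures, harvested and isolated independently, then compared on the same donors. We should report yield and particle-to-protein ratio too, since equal dosing hides differences in recovery. The present aliquots make a useful baseline for assay variation.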